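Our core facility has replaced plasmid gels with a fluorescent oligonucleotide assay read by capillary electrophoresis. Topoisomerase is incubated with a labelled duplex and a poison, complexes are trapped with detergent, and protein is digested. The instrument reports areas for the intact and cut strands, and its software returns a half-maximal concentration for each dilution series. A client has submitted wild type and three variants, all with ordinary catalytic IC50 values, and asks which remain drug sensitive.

Start from the peaks. With one label per strand, the percentage cleaved is y = 100 × cut area/(cut area + intact area). Some cutting, b, occurs without drug. The poison adds a saturating amount, giving

y = b + A × c^h/(CC50^h + c^h),

where c is concentration, h is the Hill slope, and A is the greatest added cleavage.

Rescaling from zero to one computes (y − b)/A = c^h/(CC50^h + c^h). A has cancelled. An enzyme with a tenth of the normal breakage can thus return the same midpoint, or a lower one, on any detector. IC50 cannot restore the missing information, since inhibition need not involve much trapping.

Therefore, export the unscaled areas from saturating series with matched enzyme and substrate, and confirm drug-free activity. Fit y using each protein's own b, and report A(variant)/A(wild type) with replicate error. Only variants retaining both A and potency count as sensitive. Markedly reduced A or increased CC50 supports resistance. When A is small, CC50 is unreliable. There is no validated boundary, so list moderate reductions as partial.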